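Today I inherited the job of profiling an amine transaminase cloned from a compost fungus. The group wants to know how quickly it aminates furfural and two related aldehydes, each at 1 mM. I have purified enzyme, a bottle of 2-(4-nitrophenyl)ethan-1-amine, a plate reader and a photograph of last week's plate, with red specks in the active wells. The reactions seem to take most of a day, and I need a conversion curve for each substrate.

Those specks tell me that the color is insoluble. I could mix before reading, but I would still be shining light through an opaque suspension and getting a rough score. I need the solid in a transparent layer, which it will form on adhesive film if the liquid is shaken against it.

So I will close quadruplicate 200 µL reactions with optically clear PCR film, take starting absorbances, and leave the plate inverted at 600 rpm. Whenever a reading is due, I will turn it right way up, average nine positions per well at 440 nm, and return it upside down. I should label it "Do not peel," since anyone who swaps the film throws away the color collected so far.

I also need blanks and 0.1–1.0 mM pyruvate standards, treated the same way for about 24 hours, ideally with depletion confirmed by HPLC. Subtracting the blank and intercept, then dividing by the slope, gives product. Conversion is 100 times product over starting aldehyde. Strictly, I am measuring donor use, so I will confirm the best yield directly.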